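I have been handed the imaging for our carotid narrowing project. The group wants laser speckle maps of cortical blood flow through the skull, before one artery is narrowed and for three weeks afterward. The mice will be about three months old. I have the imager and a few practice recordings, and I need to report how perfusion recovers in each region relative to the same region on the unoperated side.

My flow index is 1/K², with K equal to local standard deviation divided by mean intensity. Window artifacts look black on that map, so I could mistake one for poor perfusion. One on the reference side would spoil the ratio too.

I would normally reach for cyanoacrylate or dental methacrylate, but they harden whether or not I am ready, and their bubbles and drying patches stay forever. NOA61 optical adhesive stays fluid until I switch on the UV lamp. That chance to correct things is what I need most.

Should I clear the bone first? No. Urea/detergent windows tend to worsen over the very weeks I care about, and EDTA is unlikely to show me more vessels.

I will glue the head plate around both hemispheres on clean, dry skull, outside the viewing area, and wait ten minutes so wet glue cannot mingle with the NOA61. Next comes a small central drop, since a full well clings to the rim and leaves an uneven surface. After removing bubbles, I will lower a coverslip, 10 mm across and 0.15 mm thick, and feed adhesive under its edges with a fine tool without smearing the top. Then I will search under magnification. The lamp stays off until no bubble remains.

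With the eyes covered, I will cure for two to five minutes at 310–330 nm, having timed a test drop to avoid needless heating. A cap goes on before I cement around the plate and stays on between recordings.

From surgery day onward, I will log two numbers weekly. One is the obscured share of the window. The other is the vessel-pixel percentage at 530 nm, using Otsu thresholding after masking rim and artifacts. Blocked pixels and their opposite partners stay out of my ratios.

Support for this preparation is thin beyond a month or in older mice, and labs disagree about it. Slight clouding may start after two weeks, so I will first follow windows in mice with untouched arteries.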